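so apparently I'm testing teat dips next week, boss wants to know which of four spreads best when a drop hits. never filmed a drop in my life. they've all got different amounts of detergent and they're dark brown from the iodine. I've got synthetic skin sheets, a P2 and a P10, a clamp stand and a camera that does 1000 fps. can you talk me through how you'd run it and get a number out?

I'd compare the area wetted by the same volume of each dip.

1. Tape the skin flat and clamp the P10 with its tip 15 cm above it. Skip the P2, as its drops won't fall reliably.
2. Find one volume that falls as a single drop for all four, starting at 10 µl. Press slowly, avoid bubbles and change tips between dips. If nothing detaches, use a syringe with a blunt needle. Weigh ten drops of each to check volume, since detergent changes drop size.
3. Film side-on at 1000 fps, with an exposure near 1/10,000 s and a diffused, flicker-free LED behind. Brown liquid is fine in silhouette, but can hide bubbles.
4. Focus on a ruler at the landing spot, record it for scale and lock the camera.
5. Run ten drops per dip at working strength, in mixed order and at one temperature, on fresh skin each time.
6. In Fiji, which is free, measure each patch's diameter D one second after impact. Report each dip's mean area, πD²/4, and standard deviation.

If volumes won't match, compare D divided by the diameter calculated from liquid volume, (6V/π)^(1/3), or 2.67 mm for 10 µl. Dividing by the filmed diameter could penalise soapier dips if they trap air, so check airborne sizes and redo any drops clearly larger than calculated.

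The initial spread takes only a few milliseconds, so your camera may miss its peak, and the one-second value says more about coverage anyway. If patches are irregular or too flat to see side-on, photograph them from above and measure area directly.

Practise on an offcut first, and bear in mind that thickeners can affect the ranking as much as detergent.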